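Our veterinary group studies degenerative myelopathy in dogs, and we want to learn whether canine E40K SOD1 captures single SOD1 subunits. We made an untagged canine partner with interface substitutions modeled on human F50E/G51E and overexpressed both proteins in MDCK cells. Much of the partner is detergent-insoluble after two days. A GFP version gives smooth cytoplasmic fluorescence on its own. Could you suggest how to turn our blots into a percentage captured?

A percentage taken from these blots would credit E40K with any partner that became insoluble unaided. That is a serious risk for this design. Untagged human F50E/G51E is close to native when purified, but two days of overexpression in HEK293FT cells leaves it roughly as insoluble as the strongly aggregating A4V mutant. Its fluorescent fusions nevertheless look soluble, so your smooth GFP signal cannot clear the construct. Those properties may not carry over to canine protein in MDCK cells, which you should test directly.

1. Confirm that your substitutions impair dimerization, for example by split-luciferase assay.
2. Express the untagged partner without E40K, reproducing your protein level, collection time and extraction. Run canine wild type and human A4V in parallel.
3. Divide insoluble signal by soluble signal for every sample. Keep your readout only if the partner alone is close to wild type.
4. Otherwise, measure that ratio with and without E40K on days one and two, without treating the background as constant. Describe differences as altered solubility until you have separate evidence that the proteins associate.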